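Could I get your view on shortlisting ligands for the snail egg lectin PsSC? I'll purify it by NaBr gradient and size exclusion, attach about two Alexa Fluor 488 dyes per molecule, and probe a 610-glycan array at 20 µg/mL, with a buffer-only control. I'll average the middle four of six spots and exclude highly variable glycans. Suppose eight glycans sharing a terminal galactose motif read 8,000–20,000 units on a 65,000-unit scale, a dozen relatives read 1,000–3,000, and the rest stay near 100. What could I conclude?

Spot brightness reflects how much lectin remains after washing, which depends on concentration as well as binding strength. So I'd first ask whether 20 µg/mL could have produced a misleading pattern.

With far too much protein, I'd expect strong and weak targets to bunch together and unrelated glycans to start lighting up. Your best signals are under a third of the scanner's range, so they aren't clipped. The spots themselves could be approaching full occupancy, but that would narrow their lead over the relatives, and they are still roughly sevenfold brighter. With too little protein, I'd expect even the best hits to struggle above background, yet these are 80–200 times higher, and you can see a weaker tier at 10–30 times. Another concentration might shuffle neighbours or reveal some very weak binders, but it is unlikely to change which family comes out on top.

The chemistry hangs together too. The eight leaders share a motif, their relatives bind less well, and about 590 other glycans stay dark, which is what selective recognition looks like.

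You can conclude that, among the glycans on this array, PsSC prefers those bearing that terminal galactose motif. Shortlist the eight as your leading candidate ligands, and treat the dozen relatives as weaker binders whose differences suggest which structural features PsSC favours.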